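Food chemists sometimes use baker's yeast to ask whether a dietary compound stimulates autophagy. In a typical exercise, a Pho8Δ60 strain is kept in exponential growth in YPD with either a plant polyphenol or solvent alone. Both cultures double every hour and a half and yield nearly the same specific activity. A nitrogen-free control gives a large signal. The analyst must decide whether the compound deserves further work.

The 90-minute doubling time is the critical detail. In a simple model, activity above background settles at flux × doubling time / ln 2, because new growth dilutes activated enzyme. However long the exposure, these cells display only about two hours of delivery, and a moderate inducer may go unnoticed. An equally fast solvent control cannot restore the lost difference, while the nitrogen-free culture benefits from having nearly stopped dividing.

Retest during S-phase arrest. Prepare triplicate compound and solvent cultures at OD600 0.3, and divide each between plain medium and medium containing a final 200 mM hydroxyurea. Maintain compound or solvent throughout. Collect 15–20 OD units initially and at four and eight hours, and express activity relative to protein. Look for a widening gap between the arrested cultures, with the solvent arm staying at baseline.

This use extrapolates from a single Atg13 variant. Establish that hydroxyurea alone slows growth, preserves TORC1-dependent Sch9 phosphorylation and leaves the reporter quiet. Any response attributed to bulk autophagy should also require Atg17 but not Atg19.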